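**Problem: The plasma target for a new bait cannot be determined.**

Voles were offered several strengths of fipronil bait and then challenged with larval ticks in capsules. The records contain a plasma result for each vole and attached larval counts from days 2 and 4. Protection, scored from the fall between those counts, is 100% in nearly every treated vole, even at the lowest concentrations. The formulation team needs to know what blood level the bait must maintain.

**Likely cause:** The score cannot reliably distinguish full protection from partial protection. Poisoned larvae remain on the skin, many feeding larvae escape notice, and newly visible ones conceal departures. Voles that let larvae feed are thus scored as protected, and a plasma target based on them may be too low.

**Immediate action:** Withdraw the 100% values and set no target from them. Record these animals as showing no net detachment, with completed feeding unmeasured.

**Remedy:** Pair each concentration with the fed larvae recovered from that same vole.

1. Challenge about ten voles per bait strength and ten concurrent controls with 40 larvae each.
2. Keep them in individual wire cages over moats. Collect larvae morning and evening from infestation through day 4, or until live larvae finish feeding, separating replete from flat.
3. Compute 100 × (C − T) / C from the mean replete counts per control vole (C) and treated vole (T).
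4. Store replete larvae by host for about eight weeks, and compute it again from molted nymphs.
5. Assay fipronil sulfone in each treated vole without pooling plasma.
6. Plot replete counts against concentration, one point per vole, and look for the level above which none are recovered. Report how many voles yielded any, because a single poor eater may account for them all.

**Verification:** Every control should yield replete larvae. Compare the proportions of applied larvae accounted for across groups, since uneven losses can mimic protection. Use the microscope only to support a finding of death in place.

**If the target remains unclear:** Survivors may come mostly from voles below the assay's quantification limit, where partial protection can persist. That limit is not itself the protective threshold, and you may need a more sensitive assay. Treat a level based on a few failures as provisional, and test field performance separately.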